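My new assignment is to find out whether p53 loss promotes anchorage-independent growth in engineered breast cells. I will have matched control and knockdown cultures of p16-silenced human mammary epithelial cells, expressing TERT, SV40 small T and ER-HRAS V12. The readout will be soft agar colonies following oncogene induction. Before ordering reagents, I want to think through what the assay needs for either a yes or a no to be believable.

These cells form many colonies with p53 intact as long as EGF, insulin and hydrocortisone are there the whole time. Knockdown barely improves on that, so a "no" from the standard recipe would tell me very little.

My default, then, is three days without any of the three. After confirming knockdown on a Western, I need to rinse away the old medium and keep the supplements out of the base, the cell layer and the overlay. The cell layer still gets 10% serum, and 4-hydroxytamoxifen goes on at plating. On day three I restore the supplements with fresh inducer, then change the medium after a week and count on day fourteen. I expect the controls to drop well below the knockdown.

The delay is workable, without being proven better in parallel. Before reporting a "no," I'd run both schedules on one day, in triplicate, from a single batch of each line, since batch and knockdown strength can vary between runs. No gap under either would send me to check p53 function, knockdown, induction and viability.

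I'll order the supplements separately from the medium and schedule their addition for day three.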